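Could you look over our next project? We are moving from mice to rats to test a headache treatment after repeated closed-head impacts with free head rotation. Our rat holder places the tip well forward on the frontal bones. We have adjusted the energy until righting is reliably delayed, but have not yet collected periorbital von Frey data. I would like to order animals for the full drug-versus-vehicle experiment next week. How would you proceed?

An impact can delay righting without making the face measurably sensitive. In mice, repeated hits over bregma tend to produce periorbital allodynia, while the same hits about 5 mm forward can leave thresholds near sham despite similar unconsciousness. Your calibration therefore does not show that there will be any allodynia to treat.

That evidence is limited and comes from male mice. Neither the distance nor the pattern can be assumed in rats, so I would order only a pilot cohort.

1. Adapt the holder so that you can strike over bregma. Set head position by external landmarks and confirm it by ink transfer.
2. Randomize rats to sham, bregma or your frontal position, keeping energy and impact count equal between injured groups.
3. Measure thresholds blind at baseline and on several later days, including day six.
4. At a prespecified day, fit threshold = sham mean + site effect. Estimate the contrast between sites directly, with a confidence interval.
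5. Seek confirmation from grimace scores and trigeminal Egr1. Brain glial markers can rise without allodynia.

Then power the drug experiment for whichever site produces the phenotype.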